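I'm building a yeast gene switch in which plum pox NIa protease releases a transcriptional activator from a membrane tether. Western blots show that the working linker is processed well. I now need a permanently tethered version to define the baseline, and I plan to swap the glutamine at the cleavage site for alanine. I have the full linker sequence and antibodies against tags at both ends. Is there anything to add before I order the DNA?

Look at P5, the fifth residue before the cut. If it is valine, your swap could leave a usable site one residue earlier, with that valine as P4 and the new alanine just after the cut, at P1′. Any activator released would inflate your baseline.

Lay out the edited linker from P8 to P3′ and try cuts one and two residues to either side. Treat P4 valine combined with P1′ alanine, serine, threonine or glycine as a match, whatever occupies P1. With no match, go ahead. With an upstream match, order a version with alanines at both the original P2 and P1, and repeat the search on it.

That version is only a candidate. The shift is an inference from one plant protein, and protection has been shown for turnip mosaic protease but not for yours. Blot the working linker and both mutants from yeast expressing active or inactive protease, using both antibodies. Accept a control only if fragments are absent. Products of a shifted cut would look just like the usual ones.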